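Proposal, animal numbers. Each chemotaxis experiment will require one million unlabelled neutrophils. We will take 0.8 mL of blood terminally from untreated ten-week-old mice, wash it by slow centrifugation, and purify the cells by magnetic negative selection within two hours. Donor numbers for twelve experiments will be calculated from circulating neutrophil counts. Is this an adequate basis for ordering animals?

Review. The calculation assumes that purification returns nearly everything put in. But a separation sorts by physical behaviour, and targets that behave atypically leave with the waste. In bead cleanup of DNA, for example, the shortest strands can stay in the liquid and be poured away.

Here the atypical targets are neutrophils carrying platelets, which are common in mouse blood. They lower recovery, probably because selection discards them, and slow spins remove only free platelets. Your order would therefore fall short.

Please pilot platelet depletion first. With ethics approval, give anti-GPIbα at about 2 µg/g intravenously, several hours to a day before bleeding, alongside isotype controls. Confirm a platelet fall above 90%. Limited evidence suggests two to three times the yield, with no reported effect on downstream assays. Adopt it if recovery improves without activation, then calculate donors as cells required divided by measured yield per mouse.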